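Talin, a cell adhesion protein, folds back on itself. Delete one of its proven binding domains and it can capture more of its partner, possibly because the molecule opens and exposes other sites that were there all along.

Beta-spectrin, a cellular scaffold, binds one partner feebly when shorn of its first domain, but strongly when one more helix goes, probably uncovering the site. In each protein, a retained piece seems to hide an ability.

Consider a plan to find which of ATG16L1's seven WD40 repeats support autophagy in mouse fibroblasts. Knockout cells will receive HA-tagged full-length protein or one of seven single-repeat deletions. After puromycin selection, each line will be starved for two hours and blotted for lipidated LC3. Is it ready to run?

Not quite: every mutant keeps most of the region under test, and what stays can suppress what would otherwise work. Like spectrin's helix, the six retained repeats could mislead, making all seven look essential.

In human HeLa cells, one missing repeat can abolish lipidation and prevent binding to the partner FIP200 at an untouched site, possibly through misfolding. Removing the entire domain is milder but, unlike the spectrin trim, can bring defects: delayed induction and lower basal turnover. Reports are mixed, so test this in mouse cells. Add an expression-matched whole-domain deletion, sample at 0, 1, 3, 6 and 12 hours with and without bafilomycin, and measure FIP200 binding and resting protein degradation.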